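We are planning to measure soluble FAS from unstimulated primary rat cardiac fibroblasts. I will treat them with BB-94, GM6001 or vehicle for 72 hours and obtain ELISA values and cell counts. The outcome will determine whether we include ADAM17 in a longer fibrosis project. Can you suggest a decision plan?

A quick verdict of "little inhibition, so no role for ADAM17" could remove a real contributor from your project. In primary human vascular smooth muscle cells, these drugs have little effect on soluble FAS, while silencing ADAM17 lowers it. The cause is undetermined, and the pattern is not established in rat fibroblasts, so check for it.

Follow any weak drug response with two independent shRNAs against rat ADAM17, in separate cultures, plus a non-targeting control. Optimize delivery and selection for your fibroblasts, let them recover, and confirm depletion by immunoblot. Then measure FAS in 72-hour medium, corrected for cell number.

Silencing is not proven to be the better assay, so run control cultures with 10 µM BB-94 or vehicle alongside, matching solvent, feeding and timing. Measure a known ADAM17 substrate too, and distrust a negative result from any treatment that leaves it unsuppressed.

If only the drug lowers FAS, consider other metalloproteinases. If neither treatment does, explore other release routes. If both shRNAs lower it, include ADAM17 whatever the drug does.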